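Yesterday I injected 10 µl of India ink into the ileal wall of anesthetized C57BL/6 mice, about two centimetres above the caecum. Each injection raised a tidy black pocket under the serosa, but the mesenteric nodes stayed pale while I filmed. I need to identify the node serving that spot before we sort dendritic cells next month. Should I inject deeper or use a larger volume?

Keep your depth and volume, and switch to black Chinese calligraphy ink, such as AMI. Your pockets indicate correct placement, but India ink, like graphite, can sit there without visibly draining. Calligraphy ink stays equally local and reaches the node within seconds. Avoid falling back on 2% Evans or Chicago blue, which spread too much to single out your node.

Inject 10 µl as supplied while filming, and photograph at one minute. Expect the most distal small-intestinal node to darken. The evidence is qualitative and brand-specific, so let that first injection test your bottle.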